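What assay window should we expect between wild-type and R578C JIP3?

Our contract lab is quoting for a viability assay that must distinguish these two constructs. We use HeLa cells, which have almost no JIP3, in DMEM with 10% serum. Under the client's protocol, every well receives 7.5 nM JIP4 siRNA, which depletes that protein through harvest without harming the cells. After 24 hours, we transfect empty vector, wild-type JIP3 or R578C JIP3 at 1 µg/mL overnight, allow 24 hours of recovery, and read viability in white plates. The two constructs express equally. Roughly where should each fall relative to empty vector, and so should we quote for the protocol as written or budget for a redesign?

Overnight transfection plus recovery gives about 40 hours, of which perhaps 30 involve substantial expression. HeLa cells double roughly daily, so complete arrest over that period would leave expressing cells at about 40% of control. With 70% transfected, the whole well would read about 60%. Halving growth would give about 75%, while readings much below 50% would require killing.

The direction depends on what R578C does. A simple loss of function would leave nothing to measure, because cells lacking both JIP3 and JIP4 are healthy and need no rescue. However, a dominant missense change in a scaffold linking motors, lysosomes and JNK signalling can plausibly be actively toxic. Plasmid expression should greatly exceed the native pool, and stress signalling can trigger apoptosis within hours, so the schedule is long enough.

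JIP4 depletion could close the window if the mutant acts only by poisoning its paralogue. Yet removing JIP4 is harmless here, so its inactivation alone could not explain toxicity. Depletion more plausibly frees shared partners to bind JIP3, preserving or increasing the mutant's effect. The stronger risk is that excess wild-type scaffold also sequesters those partners, pulling both constructs down together. Equal expression removes a dosage bias but does not exclude that outcome.

Lipid and DNA toxicity are shared with empty vector and largely normalise out. With 8% well-to-well scatter, six wells per construct give a standard error on the difference of about five points. A 25-point gap is therefore adequate for distinguishing two constructs.

Quote for the protocol as written. Expect wild type at roughly 85–100% of empty vector and R578C at roughly 55–75%, a window near 25–30 points. These are mechanistic estimates, with moderate confidence in the ordering and less in the size. State in the quote that wild-type overexpression toxicity could narrow the gap.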